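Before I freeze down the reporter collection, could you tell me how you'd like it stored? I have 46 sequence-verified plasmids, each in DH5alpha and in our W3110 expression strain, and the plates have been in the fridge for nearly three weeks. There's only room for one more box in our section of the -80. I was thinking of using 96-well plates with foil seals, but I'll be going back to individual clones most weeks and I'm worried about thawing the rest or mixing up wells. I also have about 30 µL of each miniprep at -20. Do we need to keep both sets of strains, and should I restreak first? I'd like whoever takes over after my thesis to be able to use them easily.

Keep both sets in individual screw-cap cryovials, since 92 fit in a 100-place box and weekly use makes foil-sealed plates risky. If your rack only takes 81-place boxes, freeze all the W3110 strains and your most important DH5alpha clones, as the minipreps can regenerate the rest.

Yes, restreak on selective agar first. Grow one colony overnight with antibiotic, mix 500 µL with 500 µL of sterile 50% glycerol, and freeze. Keep the plates until you've checked recovery. When retrieving clones, hold the vial on dry ice and scrape without thawing.

Number lids and sides, with one cap color per host. For your successor, leave a printed map and a shared spreadsheet listing position, host, resistance and sequence file. Store 10 µL of each miniprep in another freezer as backup.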